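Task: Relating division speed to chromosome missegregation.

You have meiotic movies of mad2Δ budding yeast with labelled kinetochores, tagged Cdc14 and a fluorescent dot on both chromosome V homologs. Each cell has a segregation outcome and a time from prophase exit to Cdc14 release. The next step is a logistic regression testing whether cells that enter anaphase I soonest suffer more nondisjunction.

Your predictor ends at Cdc14 release in cells lacking Mad2. In mad2Δ and mad1Δ, though not mad3Δ, release often precedes metaphase I kinetochore splitting, so apparently fast cells may not have reached anaphase.

Repeat the imaging with tagged Rec8, taking its sudden, persistent bulk loss as anaphase onset. Give the regression two predictors: the time from kinetochore reclustering to splitting, and the time from splitting to Rec8 loss. The deletion stretches the former and compresses the latter, so combining them could conceal an association with nondisjunction.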